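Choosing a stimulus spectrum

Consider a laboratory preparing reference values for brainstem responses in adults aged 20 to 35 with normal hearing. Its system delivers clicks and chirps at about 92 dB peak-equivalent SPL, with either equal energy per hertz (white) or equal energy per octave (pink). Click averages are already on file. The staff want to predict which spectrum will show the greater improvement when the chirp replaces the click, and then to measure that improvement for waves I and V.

Chirp benefit at this level is a balance between gains from synchrony and losses at the cochlear base. Strong low frequencies excite the base along with the high frequencies to which it is tuned. During a click, these inputs coincide. During a chirp they arrive in sequence, and this is the likely reason that the basal response becomes smaller.

Intuition favors pink, since it puts energy where delays are most dispersed. Yet the region below 0.5 kHz improves by around two-fifths with either spectrum. What changes is the cost. Higher regions lose only a few percent with white, but with pink the loss climbs toward a third at the basal end. White should therefore give a substantial wave-V gain and a smaller wave-I gain. Pink should give a modest wave-V gain and little or nothing for wave I.

To measure the balance, first equate each chirp with its click in energy and magnitude spectrum, compensating a delay of 4.54 × f^(−0.436) ms for f in kHz. Record every stimulus at the working level, both unmasked and in spectrally matched noise with highpass cutoffs of 0.5, 1, 2, 4 and 8 kHz. Differences between successive recordings give the derived bands. Obtaining them for chirps is the decisive step, because no rearrangement of click bands can display a loss.

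Next, bring each band's two waveforms into register and integrate their absolute amplitudes over about 2–5 ms for wave I and 5–9 ms for wave V, moving the windows as latencies require. Express the change as 100 × (chirp − click)/click and bootstrap across listeners. Values reliably below zero cannot come from synchronization alone. Finally, confirm that the regional changes explain the unmasked result.

A small wave-I gain seldom justifies retuning. That would need evidence that the I–V interval falls steadily with band frequency and that alignment on average wave-I latencies outperforms alignment on wave V.

These magnitudes are tentative, resting on sparse evidence at a single level, and may not hold for quiet stimuli or impaired ears.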